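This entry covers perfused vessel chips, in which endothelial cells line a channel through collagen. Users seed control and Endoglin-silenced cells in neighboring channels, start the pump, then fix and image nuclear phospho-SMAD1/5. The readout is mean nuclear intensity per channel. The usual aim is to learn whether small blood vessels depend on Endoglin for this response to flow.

1. Keep perfused and static chips in 20% serum without starvation. Customary low-serum perfusion deprives cells of BMP9/10, inflating their reliance on Endoglin to capture ligand.
2. Fix separate chips at 30 minutes and 24 hours. With ample serum, silencing can leave early staining unchanged yet increase it later.
3. Compare silenced and control channels at each time. Call Endoglin required only if a deficit holds in rich medium, because blood is rich in ligand.
4. Include a starved, 30-minute, 0.2% serum pair to check the contrast in your device, since these expectations come from HUVEC monolayers.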